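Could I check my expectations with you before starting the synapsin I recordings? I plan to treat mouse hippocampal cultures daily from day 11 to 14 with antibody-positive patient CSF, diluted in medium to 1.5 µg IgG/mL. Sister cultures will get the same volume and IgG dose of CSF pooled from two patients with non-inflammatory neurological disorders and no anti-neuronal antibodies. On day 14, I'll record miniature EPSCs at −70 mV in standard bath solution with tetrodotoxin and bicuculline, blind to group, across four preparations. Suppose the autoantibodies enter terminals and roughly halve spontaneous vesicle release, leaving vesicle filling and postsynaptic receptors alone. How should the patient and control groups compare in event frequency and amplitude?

Let's first work out how much CSF the neurons see. CSF typically contains roughly 20 to 50 µg IgG/mL, so our dose means about 3 to 8 percent CSF in the medium. Could that alter transmission by itself? A few micromolar glutamate would be diluted to well below a micromolar, the salts resemble those in medium, and ordinary IgG at about 10 nM should do little. We also record in standard bath solution, which removes acute effects. Any lasting general effect is shared by controls receiving the same volume and IgG dose. To mask a halving, the control pool would have to selectively halve frequency itself, which is unlikely at this dilution.

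Next, does the event count track release? At a rough baseline of 2 events per second, each lasting about 10 milliseconds, only around 2 percent overlap, so counting is far from saturation. Spread over hundreds or thousands of synapses, that rate means each terminal releases once every several minutes or less often, while recycling takes tens of seconds. Vesicle supply therefore isn't limiting. Five minutes gives us about 600 control events against 300, and a typical 15 to 20 pA event stays above a threshold near 5 pA equally often in both groups.

Could the effect fade in antibody-free bath? Antibody already inside terminals should persist for hours or longer, compared with tens of minutes for recording, so washout is unlikely to erase it.

Under your assumptions, we expect the patient group to show about half the control mEPSC frequency, with intervals roughly doubled and amplitude essentially unchanged. Each vesicle still holds the same glutamate and meets the same receptors, so the amplitude distributions should overlap while the cumulative interval curve shifts right. The planned comparison is suitable for showing that.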